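An immunologist might expect beads coated with a malaria parasite's surface protein to report an antibody's potency faithfully. In fact, white cells can engulf live parasites at far lower antibody concentrations, possibly because the dense native coat captures antibody better.

Similarly, a peptide trimmed close to the core that binds its presenting molecule, MHC class II, can stimulate T cells poorly. The lost flanks possibly steady binding. In each case, keeping only the recognised part understates activity.

**Worked case**

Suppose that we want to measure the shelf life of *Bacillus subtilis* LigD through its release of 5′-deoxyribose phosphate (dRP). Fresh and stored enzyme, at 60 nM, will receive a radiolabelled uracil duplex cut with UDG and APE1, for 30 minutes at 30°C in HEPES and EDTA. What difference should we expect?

Here too, the target is offered without its usual surroundings, which may be what holds it in a productive position. The dRP corresponds to the coat protein or peptide core, and the adjoining DNA to the coat or flanks. That DNA has a one-nucleotide gap, which this buffer leaves open. Expect essentially no release from either sample, and thus no information about storage.

Unlike Pol β, this LigD releases dRP detectably only after gap filling, even though the cleavage is metal-independent. Whereas a trimmed peptide must be remade, LigD can restore the missing piece itself. Replace the EDTA with 0.6 mM MnCl₂ and add 10 µM templated nucleotide. To follow lyase decay separately from polymerase decay, use a pre-filled nick with a dangling dRP.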